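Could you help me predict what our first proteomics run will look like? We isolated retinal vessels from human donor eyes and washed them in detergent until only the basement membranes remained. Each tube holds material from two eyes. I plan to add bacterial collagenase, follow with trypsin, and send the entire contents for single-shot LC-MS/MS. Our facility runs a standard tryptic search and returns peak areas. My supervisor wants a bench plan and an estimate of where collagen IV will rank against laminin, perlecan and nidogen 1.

The important detail is that nothing leaves the tube between the two enzymes. Collagenase cuts the triple helix into pieces that a tryptic search misses, which makes it tempting to rank collagen IV beside nidogen. However, its NC1 domains resist collagenase and stay in your sample. They probably supply intense tryptic peptides, although that explanation is untested.

Predict that collagen IV will be a leading component, at roughly 13–21% of matrix peak area. Allow a fifth to a quarter for laminins, up to a tenth for perlecan and a few percent for nidogen 1. A nidogen-like forecast would be three- to fivefold too low.

1. Suspend each preparation in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate at 37°C for 24 hours.
2. Keep all the liquid, then reduce, alkylate and digest with trypsin overnight.
3. Confirm by centrifugation and microscopy that nothing insoluble remains. Neither enzyme dissolves the membranes alone.
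4. Desalt everything and inject 2 µg of peptide in triplicate.
5. Have the facility run its usual tryptic search and quantify peptide peak areas.
6. Exclude cellular contaminants, which vary widely, and calculate each share as 100 × protein area / total matrix protein area. Report both chains and family totals.
7. Check that collagen IV is prominent, that its α1 signal is about twice α2, and that laminin α5, β2 and γ1 are broadly similar. Take tolerances from your replicates.

If collagen IV comes back weak, examine solubilization and the NC1 peptide signals before blaming collagenase. Sparse sequence coverage alone is no cause for concern, because a few peptides can carry a large area.

Tell your supervisor that these ranges rest on limited evidence and do not promise first place. They describe signal, so true collagen content could be higher.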